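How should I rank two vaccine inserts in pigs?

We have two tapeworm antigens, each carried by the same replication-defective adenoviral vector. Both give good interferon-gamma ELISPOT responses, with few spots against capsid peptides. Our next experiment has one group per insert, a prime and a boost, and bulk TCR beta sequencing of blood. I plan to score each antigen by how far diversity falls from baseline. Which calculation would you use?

Add an empty-vector group, sequence it, and score both inserts against it. A vector preparation alone can narrow the repertoire about as much as a vaccine, so your proposed scores might mostly measure the carrier. The capsid ELISPOT cannot exclude this. It detects one cytokine in response to selected peptides, whereas diversity reflects all expansions, potentially including those against other particle proteins and producer-cell residues.

1. Match production, dose, route and schedule across groups. Bleed before and after both injections, and downsample to equal depth. Add buffer-only pigs to isolate handling and time effects.

2. From clonotype frequencies p, compute D = exp(−Σ p ln p), then log10(D_after/D_before) for each pig. Only change beyond that in the empty-vector group counts toward an insert. An equal drop does not mean the insert failed.

3. Total the frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may distinguish groups when D cannot. Weigh any gap against the spread among pigs.

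4. Seek V and J biases and shared clonotypes that recur with an insert but not in controls. Expect little sequence overlap. For a rough bystander check, see whether clonotypes present in every baseline sample hold steady.

5. Confirm candidates by sequencing peptide–MHC multimer-sorted cells, where reagents fit your pigs. Some bulk patterns may not survive this test.

6. Restimulate cells with the whole vector preparation to catch responses that capsid peptides miss. You still need the sequenced controls.

The evidence for this comes from limited mouse work on one platform, so let your controls establish the size of the effect in pigs. If you cannot include them, report the narrowing as following immunization, state that antigen and vector contributions are unresolved, and present ELISPOT separately as evidence of antigen responses.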